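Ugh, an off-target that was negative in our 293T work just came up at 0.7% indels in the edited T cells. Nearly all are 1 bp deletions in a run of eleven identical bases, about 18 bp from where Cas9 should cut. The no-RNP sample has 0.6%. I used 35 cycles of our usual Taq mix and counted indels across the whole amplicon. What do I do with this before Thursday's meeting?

This is almost certainly polymerase slippage. Taq readily drops a base in an eleven-base homopolymer, the deletions are well away from the expected cut, and your no-RNP sample has essentially the same rate.

Before Thursday, reanalyze the reads you have, counting only indels that overlap the predicted cut, 3 bp upstream of the PAM. In CRISPResso2, use a window center of -3 and a window size of 1 to 3, with identical settings for both samples. Then inspect the allele plots for any deletions spanning the cut that appear only in edited cells. I expect both samples to fall to background.

If an excess remains at the cut, or you need a tighter detection limit, repeat both in triplicate with Q5 or KAPA HiFi, about 25 cycles and 100 to 200 ng of DNA. Proofreading enzymes still slip on long runs, so keep the narrow window and use UMIs if noise remains limiting. A reproducible excess at the cut would count as real, whatever the 293T result.

For the meeting, show the two allele plots side by side with the cut and homopolymer marked. If the reanalysis is clean, say, "We detected no editing above background at this site. The initial 0.7%, versus 0.6% in controls, is consistent with a homopolymer artifact."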